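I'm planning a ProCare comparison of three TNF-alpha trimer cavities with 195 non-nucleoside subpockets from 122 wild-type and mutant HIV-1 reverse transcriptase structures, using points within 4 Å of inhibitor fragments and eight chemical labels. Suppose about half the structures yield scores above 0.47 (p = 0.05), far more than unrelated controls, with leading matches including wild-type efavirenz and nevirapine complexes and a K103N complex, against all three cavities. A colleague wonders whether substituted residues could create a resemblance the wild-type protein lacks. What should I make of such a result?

Your colleague's mechanism is reasonable, since resistance substitutions line this pocket. Y181C removes an aromatic ring, and K103N changes the charge and hydrogen bonding near the entrance, so either could move or relabel points within 4 Å of a fragment. For that to explain your result, though, the high scores would have to be largely confined to mutants. Wild-type efavirenz and nevirapine complexes are among your leading matches, so the resemblance exists without substitutions. The K103N match suggests that it also survives that change, as you might expect when most of the hydrophobic and aromatic lining is retained. Mutants may shift the overall hit rate, which you can show by splitting the existing scores by genotype.

The other consideration is that 122 structures of one protein are not independent discoveries, and each gets several chances to pass. With about 1.6 subpockets per structure and three cavities, there are roughly five comparisons each. At p = 0.05, that would let roughly 20% of structures pass by chance if the comparisons were independent, and probably fewer given how similar the cavities are. You have about half, a large excess over unrelated controls, and matches across different inhibitors and all three cavities. Chance or one peculiar conformation is therefore an unlikely explanation.

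I would read this as a real local similarity in shape and chemical features between the TNF-alpha trimer cavity and the non-nucleoside site, present in wild-type reverse transcriptase and retained in at least one resistant variant. Keep the mutants in and lead with the wild-type overlays. The scores do not establish binding or inhibition, but they give you good reason to test efavirenz, nevirapine and related fragments in a direct TNF-alpha binding assay.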